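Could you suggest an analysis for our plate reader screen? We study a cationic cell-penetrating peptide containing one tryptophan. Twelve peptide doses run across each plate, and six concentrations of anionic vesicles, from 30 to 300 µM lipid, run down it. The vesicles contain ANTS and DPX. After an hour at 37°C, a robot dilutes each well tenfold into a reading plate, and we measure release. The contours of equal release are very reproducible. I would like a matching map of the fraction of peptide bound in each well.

The customary analysis fits each contour to P = x(L + W/K), where P is total peptide, L is lipid, x is bound peptide per lipid, K is the partition coefficient and W is 55.3 M water. Its flaw is that x and K are only apparent, however good the fit. Dye escape may reflect several events beyond binding, and K can come out severalfold higher than by tryptophan fluorescence. At your lipid levels, that could make mostly free peptide look mostly bound.

Build your map from measurements of free peptide instead.

1. Make a dye-free grid covering the concentrations in the incubation plate, before the robot dilutes it. This choice matters greatly, since dilution changes binding. Keep your buffer and the hour at 37°C.
2. Read each mixture undiluted in a stirred, thermostatted cuvette. Excite at 280 nm, scan the entire emission band and subtract a blank with the same lipid concentration.
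3. Scan a known concentration of peptide without vesicles and fit a log-normal band, which should peak around 355 nm.
4. Describe each mixture with two log-normal bands. Only the height of the free band may change, whereas the bound band's height, position and width all float.
5. Divide the free band's height by the standard's height and multiply by the standard's concentration to get free peptide, F. Your bound fraction is (P − F)/P. Also, x = (P − F)/L and K = xW/F.
6. Interpolate across the grid. K may go up and then down along either rows or columns, so one value cannot be trusted to fill the map.
7. Verify that fractions fall between zero and one and that the bound band is blue-shifted, typically to 330–335 nm. Without a shift, this method cannot work. Check these same mixtures for aggregation by dynamic light scattering.

The disagreement with leakage rests on limited evidence, and its cause is unproven. Comparing your two estimates will show whether it holds for your peptide.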